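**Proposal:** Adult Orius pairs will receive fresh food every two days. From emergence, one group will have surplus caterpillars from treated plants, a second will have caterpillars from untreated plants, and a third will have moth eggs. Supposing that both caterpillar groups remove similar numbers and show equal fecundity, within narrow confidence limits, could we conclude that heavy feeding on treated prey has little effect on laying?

**Review:** Seeing rich and poor foods together, I checked for carryover, since earlier conditions can mute a response. Warm-reared nematodes, for instance, form far fewer large stress granules in the gonad core when later heated. In Orius, intervening egg meals cut caterpillar consumption to about a third, probably by supplying reserves, so a harmful diet could look mild. But that requires the same bugs to receive both foods, and your eggs go to a separate group. Exclusive feeding is the appropriate worst case. Your conclusion would stand for this prey and treatment, so proceed as written.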